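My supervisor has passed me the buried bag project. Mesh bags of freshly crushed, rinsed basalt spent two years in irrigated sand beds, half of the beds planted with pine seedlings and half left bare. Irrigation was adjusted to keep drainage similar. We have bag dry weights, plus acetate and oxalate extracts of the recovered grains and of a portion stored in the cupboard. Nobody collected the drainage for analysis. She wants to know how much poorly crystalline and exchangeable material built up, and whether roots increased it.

The cupboard sample looks like a natural zero, but it has kept something the buried grains have probably lost. Crushed basalt carries fines and fractured surfaces that survive rinsing and seem to dissolve easily in both extractants. Two years of percolating water should wear those down in a bag just as in a column. Buried minus stored therefore equals whatever formed minus whatever original extractability vanished. I could get a negative answer from grains that really did acquire coatings. The mechanism has not been directly demonstrated, and I have no factor to correct for it.

The bare beds are the useful reference, because their bags were leached for just as long.

I will begin by verifying that stored and buried grains went through an identical extraction. For each element, moles per bag will be the extract molarity less the reagent blank, times extract volume, times the dry mass of the bag contents over the subsample dry mass.

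Next I will display stored, bare and planted values together, named simply acetate-extractable and oxalate-extractable. Any shift from the stored value is a net change in extractability.

For the root question, I will average bags within each bed and calculate planted minus bare, with an interval based on variation among beds. That tells her how planting changed the pools, without giving an absolute amount formed.

Without drainage chemistry, I cannot calculate minimum release from export and uptake or look for an early flush of solutes. The extraction differences cannot fill that gap. Next time we could collect water and lift some bags once the flush ends, although that baseline is untested and would miss the earliest precipitates.

Finally, I will examine grains by electron microscopy and see whether extract element ratios resemble the basalt's glass and minerals. If nothing points clearly to new phases, the buildup stays unresolved, and the recovered pools only cap the secondary material these reagents can dissolve.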